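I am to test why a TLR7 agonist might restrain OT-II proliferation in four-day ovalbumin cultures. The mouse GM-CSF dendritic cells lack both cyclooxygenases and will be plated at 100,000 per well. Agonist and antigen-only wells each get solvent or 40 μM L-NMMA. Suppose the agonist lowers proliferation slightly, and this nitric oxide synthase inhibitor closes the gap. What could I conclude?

The obvious objection is that L-NMMA might boost any culture, but the treated antigen-only wells account for that.

More interesting is that I would be sizing a pathway's role from its removal alone. Wherever a backup delivers the same effect, that estimate comes out too small. Bacteria missing their transferrin receptor can still grow on transferrin, probably because another transporter collects released iron.

With ordinary dendritic cells of this kind, the backup is prostaglandin E2. It keeps T cells arrested despite L-NMMA, which is why that drug is crossed with 10 μM indomethacin. But making the prostaglandin requires cyclooxygenase, and these cells have neither form. Their second route is already gone.

I could therefore take the result at face value: nitric oxide synthesis accounts for the slight suppression by these cells. I'll keep the two arms and divide each agonist response by its matching antigen-only control.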